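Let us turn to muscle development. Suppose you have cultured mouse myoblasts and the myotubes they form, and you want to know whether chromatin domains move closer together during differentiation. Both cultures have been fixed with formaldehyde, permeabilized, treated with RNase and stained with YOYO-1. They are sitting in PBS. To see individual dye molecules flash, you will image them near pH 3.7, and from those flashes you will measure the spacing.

Let an enzyme acidify the buffer slowly while it sits on the cells. Seal them in freshly mixed PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Gluconic acid accumulates, bringing the pH near 3.7 in three to five hours, which you follow in a duplicate chamber. Start recording when about a fifth of the fluorescence remains and single flashes appear.

Why spend the afternoon waiting? You might expect fixation to hold everything still, or acidified water to cause osmotic swelling. In fact, a sudden switch can remove around 40% of nuclear volume in ten minutes. You would be creating the very compaction you came to measure, with higher background and faster bleaching as well. Old enzyme buffer is already acidic, so it also delivers a sudden change.

We do not know the mechanism, and that percentage rests on sparse data from one human line. Your two cultures might respond differently. In each, compare confocal volumes of the same nuclei before and after acidification, remembering that the finest structure escapes this check.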